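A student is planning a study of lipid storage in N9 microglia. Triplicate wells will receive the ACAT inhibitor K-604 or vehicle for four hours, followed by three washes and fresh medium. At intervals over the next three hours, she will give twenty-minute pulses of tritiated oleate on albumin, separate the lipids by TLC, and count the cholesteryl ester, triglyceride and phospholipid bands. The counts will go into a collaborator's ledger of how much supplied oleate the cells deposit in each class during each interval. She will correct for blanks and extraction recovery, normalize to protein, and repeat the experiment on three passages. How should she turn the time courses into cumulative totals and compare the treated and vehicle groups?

Each pulse measures incorporation over twenty minutes in a separate set of wells, so the time course is a series of rates. Simply adding the counts would omit any gaps between pulses and make the total depend on how often samples were taken.

Dilution of the tracer by cellular fatty acids might seem a risk, since ACAT inhibition could change those pools. That would matter for estimating total lipid synthesis, but the ledger asks only about supplied oleate, whose specific activity is known. Incomplete removal of K-604 would not invalidate the accounting either. Lingering inhibition, recovery, or a rebound as accumulated cholesterol is esterified would all be real features of deposition after washout. Loss of cells during washing and loss of lipid during extraction are already covered by her corrections.

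Turnover places a limit on interpretation. Some newly esterified oleate will probably be released again, and wells pulsed late have not received the earlier doses. The integrated curve therefore describes deposition under the pulse conditions, which need not equal what cells would retain after three hours of continuous feeding.

The experiment can proceed as designed. She should divide corrected disintegrations per minute by the specific activity of the supplied oleate, by protein and by pulse length, giving nmol per mg per minute for each class. If the pulses are contiguous, their amounts can be summed directly. Otherwise, each rate belongs at its pulse midpoint, and trapezoidal areas provide the interval entries and running totals over the same sampled span in both groups. Averaging the triplicates first leaves one treated and one vehicle total per passage for each class. The comparison is then the mean of three paired differences with its confidence interval, shown beside the rate curves, since early suppression and later rebound could cancel in a total.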